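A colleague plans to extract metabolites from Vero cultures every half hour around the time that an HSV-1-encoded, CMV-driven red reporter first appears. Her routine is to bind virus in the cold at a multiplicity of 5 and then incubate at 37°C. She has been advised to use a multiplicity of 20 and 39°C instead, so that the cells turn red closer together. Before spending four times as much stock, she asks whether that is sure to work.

Yes, for this reporter in these cells, those conditions tighten onset. Under her routine, the first and last cells turn red more than three hours apart, although almost all are infected. Successive extracts would be overlapping mixtures of expressing and nonexpressing cells.

Most of the improvement comes from the temperature, which reduces the spread with hardly any shift in its midpoint. The extra virus does less, chiefly trimming the time between the first cells and the median at 37°C. It is still worth the stock, because 20 is the dose at which the temperature benefit is established. She should expect a narrower window with some stagger remaining.

That assurance does not cover native viral genes, as the CMV promoter is itself responsive to heat. To make claims about them, she would need imaging every ten minutes at both temperatures, backed by single-cell staining of native RNA.

For the planned extracts, she should bind at a multiplicity of 20 for an hour at 4°C, without serum starvation, then warm promptly to 39°C and keep the cultures there, extracting equally warmed mocks at each time.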